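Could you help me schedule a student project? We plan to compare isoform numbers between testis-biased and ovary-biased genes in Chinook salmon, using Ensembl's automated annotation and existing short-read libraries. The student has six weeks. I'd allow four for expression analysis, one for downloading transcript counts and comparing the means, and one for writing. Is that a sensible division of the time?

The length seems reasonable, but the final comparison rests on computer-generated counts whose range nobody will see until week five. Automated catalogues can restrict how many entries they hold for each item. When that happens, the fullest items are all reported at one value, and contrasts between groups tend to fade.

In Atlantic salmon, Ensembl release 112 goes up to ten transcripts per gene and no further, probably because of such a restriction. I can only suspect the same of Chinook, since each species and release needs its own check. If it applies, your student could underestimate the difference between the gonads, with little time left to find out why.

Move the download to the first morning. Have the student tabulate distinct transcripts for all genes, before filtering, and look for a sudden end at a low or round number, particularly with a crowd of genes on it. A tail that trails off into a few lone values lets your schedule stand.

If there is a ceiling, those genes have "that many or more", and I'd reserve two extra days for handling them. They stay in the expression analysis, but come out of every group's mean, background included, so the means describe only genes below the limit. The student should report each group's fraction at the ceiling, and show a permutation Wilcoxon test, stratified by expression, both with those genes excluded and with them tied at the top.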